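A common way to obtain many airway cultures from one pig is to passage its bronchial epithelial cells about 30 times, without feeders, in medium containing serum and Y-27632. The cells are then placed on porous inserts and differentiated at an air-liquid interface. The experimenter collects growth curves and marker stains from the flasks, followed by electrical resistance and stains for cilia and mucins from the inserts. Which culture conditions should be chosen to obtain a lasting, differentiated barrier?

Start with what produces the reading. Resistance is high only while an attached, sealed sheet restricts ion flow. The membrane and medium add their own resistance in series, and a larger sheet conducts more, so the comparable quantity is (sample ohms − blank ohms) × membrane area.

That sheet has lived through two phases. It multiplied as basal cells, whose natural niche may be relatively low in oxygen, and then matured into a surface exposed to air. The argument that airways meet air and that hypoxia can suppress cilia applies only to maturation. Oxygen is therefore two separate choices.

The first choice dominates, for reasons still unknown. Cells multiplied for about 30 passages at 21% O₂ cover an insert but almost always detach within roughly two weeks of air exposure, whichever oxygen level they then receive. Cells multiplied at 2% can hold more than 1,000 Ω·cm². Because growth, shape, p63, E-cadherin and cytokeratin look alike either way, flask data cannot guide the choice.

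The procedure follows from these facts.

1. Since later correction fails, use 2% O₂, 5% CO₂ and balance nitrogen from isolation, in a humidified 37 °C incubator.
2. Expand on collagen I in 3:1 DMEM:F12 containing 10% serum, cFAD supplements and 10 µM Y-27632, banking along the way.
3. Plate 200,000 cells/cm² on inserts. At confluence, two to four days later, give differentiation medium from below only.
4. Since surface cells are now forming, change to ambient oxygen. Retain Y-27632, without which late-passage sheets tend to open gaps.
5. Since only differentiation reveals quality, follow each donor's inserts at the intended passage for three weeks or longer, with and without inhibitor. Track resistance and stain cilia and mucins separately, expecting less of both than at early passage.

The last step also checks the recommendation itself, which rests on sparse evidence and does not establish 2% as the best level.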